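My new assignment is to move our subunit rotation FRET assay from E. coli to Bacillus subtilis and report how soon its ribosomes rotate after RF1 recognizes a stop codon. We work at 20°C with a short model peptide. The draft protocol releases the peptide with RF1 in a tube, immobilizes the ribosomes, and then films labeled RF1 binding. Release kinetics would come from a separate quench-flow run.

That tube incubation could hide the longest step. In E. coli, newly terminating ribosomes need an RF3-independent activation before rotating, about 30 s at 20°C but under 1 s at 30°C. Rebinding skips it, so rebinding time plus release time can fall tenfold short.

I don't know whether Bacillus does this, so I will check. I'll immobilize complexes with the peptide attached, deliver RF1 during a six-minute recording, and omit recycling factor. If first bindings take longer to reach rotation than later ones, beyond what release explains, there is an extra step. I'll report the first-binding time either way.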